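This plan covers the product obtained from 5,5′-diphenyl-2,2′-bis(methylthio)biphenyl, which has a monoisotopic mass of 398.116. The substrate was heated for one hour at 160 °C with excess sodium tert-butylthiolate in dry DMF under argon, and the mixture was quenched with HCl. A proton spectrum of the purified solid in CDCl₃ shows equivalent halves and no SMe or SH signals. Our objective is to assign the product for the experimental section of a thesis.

The primary analysis will be the sulfur count. These conditions can remove one sulfur and close the ring, making 2,8-diphenyldibenzothiophene our leading candidate. Symmetry and missing signals cannot distinguish it from the cyclic disulfide. Because the reaction's scope is unestablished, measurement will decide the assignment.

First, we will obtain an accurate mass with soft ionization. After allowing for the ion type, we will compare it with 370.085 for the dithiol, 368.069 for the disulfide and 336.097 for the dibenzothiophene. If the lightest species could be a fragment, we will add elemental analysis for sulfur.

Second, we will locate the protons ortho to the central biaryl bond by their coupling of about 2 Hz or less. A shift beyond roughly δ 8, judged against similarly substituted compounds, will support a planar bay region.

Third, we will treat a portion with borohydride. A disulfide should be reversibly reduced, whereas the dibenzothiophene should remain unchanged.

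If firm confirmation is needed, we will compare spectra with a reference made from dibenzothiophene by 2,8-dibromination, Miyaura borylation and Suzuki coupling with bromobenzene.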